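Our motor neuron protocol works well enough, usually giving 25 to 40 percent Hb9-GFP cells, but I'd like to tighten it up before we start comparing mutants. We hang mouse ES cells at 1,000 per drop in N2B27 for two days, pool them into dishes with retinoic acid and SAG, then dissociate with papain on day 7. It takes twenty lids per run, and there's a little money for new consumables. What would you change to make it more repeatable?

I'd replace the hanging drops with microwell plates such as AggreWell 400. In N2B27, a 1,000-cell drop tends to form several unequal aggregates, so you're probably inducing a mixture of sizes. Photograph ten intact drops on day 2 to check their number and size. One well of the 24-well format makes about 1,200 aggregates, so a few wells should replace your twenty lids, with less variation from pipetting and evaporation too. Treat with anti-adherence solution, spin out bubbles, and add 1.2 million single cells per well in 2 mL for 1,000 per aggregate. Those will probably be larger than your current aggregates, so try 250 and 500 cells per aggregate alongside. Spin at 100 g for three minutes. That many cells exhaust medium quickly, so change half gently each day.

On day 2, check for one aggregate per microwell, collect them on a 37 micron reversible strainer and put a fixed number into each low-attachment dish. Gentle orbital shaking limits fusion, which would otherwise undo the uniformity. Low-attachment 96-well U-bottom plates are a better choice if you need only a few aggregates from many lines.

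Next I'd standardize the induction. Use single-use retinoic acid aliquots stored dark at minus 80, add it at the same hour each run, and refresh the medium every two days. With retinoic acid at 1 micromolar, titrate SAG once across 0.1 to 1 micromolar and choose a dose on the plateau. Reserve one lot of B27, and keep the starting cultures at a consistent density and passage range. Fix the papain time and include DNase, since rough dissociation loses neurons and shifts your percentage.

Run the new method beside the drops two or three times before switching. If aggregates are uniform but yields still swing, look first at the starting ES cells. For the mutants, include the parental line in every run and use at least three independent differentiations, ideally with two clones per genotype.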